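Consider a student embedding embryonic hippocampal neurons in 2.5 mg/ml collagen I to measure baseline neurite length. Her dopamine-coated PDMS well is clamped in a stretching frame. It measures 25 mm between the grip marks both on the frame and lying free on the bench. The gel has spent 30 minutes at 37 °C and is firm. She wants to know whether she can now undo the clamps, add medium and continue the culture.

She can go ahead. Undoing clamps endangers neurons when a mould has been held stretched while its collagen sets. The silicone then shortens and compresses the finished network, and after a large stretch most neurons can die within three days despite looking viable at first. Such moulds should be released as fibrils first appear, at about five minutes at room temperature.

Her mould has the same length on and off the frame. It stores no stretch, so opening the clamps compresses nothing. Letting the collagen set completely before handling it was correct, and she has no reason to recast.

She should lift the mould without bending it, lay it flat in a dish, add warm medium gently down the side and return it to the incubator. Routine feeding and her normal viability checks are sufficient. On the planned day, she can image several depths and trace neurite lengths as usual. She should expect growth with no strong overall direction, which suits a baseline culture.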